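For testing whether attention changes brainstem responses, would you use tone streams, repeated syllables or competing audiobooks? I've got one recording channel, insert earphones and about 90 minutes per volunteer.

I'd use competing audiobooks. They make selective attention demanding, people stay engaged, and one channel gives you both a brainstem response and a cortical one to confirm that attention shifted. Brainstem attention effects are small and disputed, so design for an informative null result.

1. Prepare two narrators of different pitch, with pauses capped at 500 ms and levels matched at about 65 dB SPL each. Resynthesise them as peaky speech, which aligns the glottal pulses to give a clearer wave V. Present both to both ears for a larger response.

2. Record from the vertex to an earlobe, with a forehead ground. Sample at 10 kHz or more with a passband of about 1 to 3,000 Hz, since the usual 100 Hz high-pass would remove the cortical response.

3. Allow 20 minutes for setup and a click check, 60 for recording and 10 for breaks. Use trials of about two minutes, counterbalance the target narrator, and ask a comprehension question after each. Present every passage once attended and once ignored, in counterbalanced order, since even one narrator's stories can give different response sizes.

4. Filter causally at 30 to 2,000 Hz, then zero the EEG during either narrator's pauses over 490 ms. These evoke attention-dependent cortical responses, which deconvolution can smear into a baseline shift under wave V. Deconvolve against each narrator's pulse train. The shift's size is uncertain, so check that baselines agree well before zero lag, then compare wave V attended and ignored. Keep posture fixed and compare noise levels, because muscle tension can also mimic an effect.

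5. Pilot on a few people to check signal quality, then plan on roughly 25 to 30 for a group comparison, adjusting for the smallest effect you care about.

Repeated syllables are better if you care about pitch coding or want simple averaging, with about 3,000 to 4,000 sweeps per condition in alternating polarity. Use a fundamental above about 200 Hz, as responses near 100 Hz include a cortical contribution that one channel cannot separate. Tone streams are better if you need frequency specificity or tight acoustic control, and they are my fallback if the speech responses prove too noisy.

Whichever you choose, record a run with the tubes clamped to check for stimulus artefact.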